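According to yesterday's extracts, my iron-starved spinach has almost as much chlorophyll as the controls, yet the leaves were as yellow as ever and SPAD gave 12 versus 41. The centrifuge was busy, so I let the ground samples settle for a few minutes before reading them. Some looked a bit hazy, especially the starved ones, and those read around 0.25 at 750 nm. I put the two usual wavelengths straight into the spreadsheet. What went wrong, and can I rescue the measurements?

Suspended debris almost certainly inflated your readings. Chlorophyll barely absorbs at 750 nm, so a clear extract should read below about 0.01 there. Your 0.25 is light scattering, which also raises both measuring wavelengths. In Arnon's equation for 80% acetone, that offset adds about 7 µg/ml of apparent chlorophyll, enough to swamp a pale extract. Trust your eyes and the SPAD.

The rescue depends on what you still have:

- If the extracts were kept capped, cold and dark, spin them today for five minutes at 10,000 g or more, or ten to fifteen minutes at 3,000 g. Make up any evaporated solvent first, then read the supernatant at all three wavelengths against a solvent blank. A PTFE syringe filter also works if the centrifuge is busy. An olive or brown colour in the controls suggests degradation, in which case start again.
- If you only have the numbers, subtract each sample's own 750 nm reading from both of its other absorbances and recalculate, including the controls. Treat the results as approximate, because scattering increases at shorter wavelengths and the starved values will probably remain a little high. Don't rely on the chlorophyll a/b ratio.
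- If the extracts sat warm or in the light, or you need publishable values and have none left, extract fresh or frozen leaf. Take discs where you measure SPAD, grind them cold in dim light, and re-extract until the pellet has no green left.

The quickest confirmation is to spin one hazy extract: its 750 nm reading and calculated chlorophyll should fall together. Expect the starved leaves to come out at very roughly a fifth to a third of the controls per unit area. If clear extracts still match, check the dilution factors, tissue amounts and that you sampled young yellow leaves.

Add a 750 nm column to the spreadsheet that subtracts automatically and flags anything above 0.01 for another spin.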